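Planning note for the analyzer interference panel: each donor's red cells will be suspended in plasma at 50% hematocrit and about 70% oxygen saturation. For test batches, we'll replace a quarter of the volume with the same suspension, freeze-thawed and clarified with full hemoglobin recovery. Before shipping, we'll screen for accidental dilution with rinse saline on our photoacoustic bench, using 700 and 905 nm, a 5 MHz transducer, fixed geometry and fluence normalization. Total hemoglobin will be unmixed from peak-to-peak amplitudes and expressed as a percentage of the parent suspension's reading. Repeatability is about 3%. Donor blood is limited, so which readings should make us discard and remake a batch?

Replacing a quarter of the suspension with its own fully recovered lysate leaves total hemoglobin unchanged, while hematocrit falls to about 37.5%. On paper, a correct batch reads 100%, and anything below roughly 94% looks diluted. That requires amplitude per gram of hemoglobin to be the same inside and outside cells, and I doubt that it is.

Linear unmixing treats the sample as a uniform absorber with fixed conversion of heat into pressure. Intact cells are concentrated packets of hemoglobin whose thermal and acoustic properties differ from those of plasma. They also scatter strongly at 700 and 905 nm. Lysis removes some of those packets and raises the refractive index of the surrounding fluid, changing both the sound sources and the light distribution. Normalizing incident fluence does not correct light transport inside the sample. At 5 MHz individual cells are unresolved, but peak-to-peak amplitude still depends on the spatial pattern of absorption within the transducer's bandwidth.

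An oxygenation shift during handling is a smaller worry, since two wavelengths should largely account for it. Fixed geometry removes positioning error, and 3% repeatability describes only random variation. Neither protects against a consistent bias from lysis, and the intact parent cannot reveal one.

So I expect correctly made batches could fall well outside the repeatability band, more likely low, which would mimic saline dilution. I am fairly confident that the comparison is unsafe, but unsure of the size of the offset.

I would discard no batch on its photoacoustic percentage alone. Instead, I would measure total hemoglobin in small aliquots of batch and parent with a fully lysing spectrophotometric method, and remake only when that confirms a deficit beyond the method's error and the panel's dilution tolerance.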